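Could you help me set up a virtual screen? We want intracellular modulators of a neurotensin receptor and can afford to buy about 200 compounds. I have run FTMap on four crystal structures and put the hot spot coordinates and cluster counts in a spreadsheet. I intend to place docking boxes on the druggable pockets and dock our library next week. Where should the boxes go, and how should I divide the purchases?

Settle the pocket list first, because docking cannot recover a site you leave out. If "druggable" means at least 16 clusters, drop that filter. It comes from soluble proteins, and interior GPCR pockets can bind potent ligands with roughly half that many.

Trim every available structure to its seven-helix domain, complete the side chains, and submit it to both FTMap and FTSite. Retain pockets that either program places in its top three for any structure. For near misses, add up hot spots within about 5 Å in one cavity and rerank, although the evidence for this rescue is thin. Flag orthosteric and lipid sites by superimposing the crystallographic ligands and lipids.

Box each remaining intracellular pocket in a conformation where it passed. Spread purchases across these pockets, using counts only for priority, since any could be a false positive.

Before ordering, confirm that this workflow retains a hot spot within 5 Å of a known modulator removed from a related receptor. If it fails, admit more ranks.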